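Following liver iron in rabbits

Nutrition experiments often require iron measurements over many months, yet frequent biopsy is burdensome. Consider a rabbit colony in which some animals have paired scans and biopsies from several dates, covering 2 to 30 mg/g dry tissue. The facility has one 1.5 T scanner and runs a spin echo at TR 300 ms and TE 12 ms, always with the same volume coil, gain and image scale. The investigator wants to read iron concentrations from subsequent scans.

The central decision is which signal to calibrate, and here the first choice is liver signal on its own. Dividing by muscle is meant to remove differences in scanner scaling. When those differences are already small, its main effect can be to add the variability of a second tissue. The penalty is most likely at short TR with iron below roughly 34 mg/g. Even at TR 1200 ms, expect only a small advantage from the reference.

1. Confirm from the acquisition records that the settings really were constant, and scan a phantom regularly to detect drift.

2. On a central slice, outline about 10 × 10 mm of homogeneous liver, avoiding vessels and artifacts. Call its mean S. Measure a matching paraspinal region on that slice for comparison.

3. Fit ln(iron) = a + b × S without transforming S. Iron darkens the liver, so b should be negative. Passing–Bablok regression serves for independent observations. With repeated examinations, as here, use a mixed model with a random rabbit effect and let residual variance change with signal.

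4. Calculate iron for a new scan as exp(a + b × S).

5. Fit the same model to liver/muscle and compare residual scatter over the intended iron range. Retain the reference only if error falls. Rank correlation is a poor guide, because two measures can order animals identically yet differ in precision.

6. Leave out all records from each rabbit in turn, predict them, and plot the percentage differences from biopsy.

Raw intensities have arbitrary units. If gain, coil, scaling or scanner must vary, use a reference or relaxometry, remembering that ratios can also differ between scanners. For much heavier loading, consider TE 12 ms and TR 1200 ms with the ratio. Avoid lengthening TE to 25 ms, where liver fades into background at around 35 mg/g.

The evidence behind this advice is narrow, and its direction is more reliable than its size. Rabbits need their own validation, as do surface coils, fibrotic livers and patients.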